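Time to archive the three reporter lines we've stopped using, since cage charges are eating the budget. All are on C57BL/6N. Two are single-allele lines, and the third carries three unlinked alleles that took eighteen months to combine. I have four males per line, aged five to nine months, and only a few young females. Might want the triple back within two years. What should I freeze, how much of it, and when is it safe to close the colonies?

Freeze sperm from all three lines now, using two or three re-genotyped males each and 15 to 20 straws per line. Keep males separate and split storage between two tanks.

Sperm also preserves the triple. A triple heterozygote gives one in eight triple pups with wild-type eggs, so choose males homozygous at the most loci. If you'll need homozygotes quickly, also bank 150 to 200 embryos from the line's own females, breeding more donors first. Otherwise, use purchased C57BL/6N egg donors.

Close each colony only after a test thaw and IVF yields correctly genotyped embryos, or live pups for the triple, which takes about two months. Keep a breeding pair or two until then, and archive tissue and genotyping protocols alongside the straws.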